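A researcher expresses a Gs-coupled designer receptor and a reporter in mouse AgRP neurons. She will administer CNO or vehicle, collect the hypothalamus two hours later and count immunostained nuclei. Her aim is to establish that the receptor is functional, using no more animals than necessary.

**1. What should she count, and why?**

She should count nuclei containing phosphorylated CREB (pCREB), as a percentage of reporter-positive cells in each mouse. The familiar choice, c-fos, reports Gq activation in these neurons, but Gs can increase pCREB and cause days of feeding without detectably changing it. Her animals must be fed, since fasting also elevates pCREB.

**2. How should she set the number of mice?**

She should pilot pCREB to obtain the treatment difference, Δ, and the standard deviation among mice, σ. Each group needs approximately 16(σ/Δ)² + 1 animals for 80% power at a two-sided 5% level. If Δ were twice σ, that would be five. A c-fos effect borrowed from Gq work could overstate the Gs effect by tens of percentage points.

**3. What may she conclude if pCREB rises but c-fos does not?**

Provided CNO has no such effect in reporter-only mice, the receptor signals. CREB phosphorylation does not guarantee Fos transcription. Existing evidence is slight, however, so calling c-fos unchanged requires a Gq positive control and a confidence interval inside a margin chosen beforehand.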